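Reading quickly, I'd have taken hepatitis E virus without its membrane-wrapping protein to be naked. But some cells release it wrapped anyway. Antibodies then can't touch the capsid, and positive sera appear negative until detergent removes the coat.

My other reading concerns Vibrio natriegens. Mutants unable to make a certain wall ingredient can't be recovered even when the medium provides it, possibly because it isn't imported. That explanation is less secure, but the reasoning is shared: something abundant in the liquid may be missing where it has to act.

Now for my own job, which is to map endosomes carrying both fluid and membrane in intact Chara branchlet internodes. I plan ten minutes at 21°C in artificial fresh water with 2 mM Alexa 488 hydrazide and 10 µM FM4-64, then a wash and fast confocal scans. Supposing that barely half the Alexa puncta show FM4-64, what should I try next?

I too am equating the bath with the site of action, though an obstacle between them can produce false negatives. My dyes correspond to the antibodies and the nutrient, and the wall to whatever excludes them. I'd undercount shared endosomes and perhaps invent a second pathway. Unlike those agents, however, both dyes get through eventually, so I needn't strip or bypass anything.

The probable trouble is that they reach the membrane at different times while vesicles keep forming. I'll suspend endocytosis with ten minutes of chilling, then give both dyes 45 minutes together on ice. Adding either only at warming would defeat the purpose. After a cold wash and 40 minutes at room temperature, overlap should exceed nine in ten, although the evidence is slim. I'll run warm-loaded cells with the same chase beside them.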